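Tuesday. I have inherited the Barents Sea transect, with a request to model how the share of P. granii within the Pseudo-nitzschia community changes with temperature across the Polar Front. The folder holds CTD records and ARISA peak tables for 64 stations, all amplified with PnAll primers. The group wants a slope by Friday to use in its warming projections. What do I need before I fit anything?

Above all, I must decide which peaks belong in the denominator. These primers also amplify Fragilariopsis oceanica, at 190 bp, inside the size window I would normally accept. If it supplies a fraction f of the signal, the P. granii share shrinks by a factor of 1 − f. It favors cold, salty water, so I could get a temperature slope even if Pseudo-nitzschia composition never changed.

I'll correct sizes against sequenced products, keep 1 bp bins, and tag each peak as verified Pseudo-nitzschia, F. oceanica or unknown. The unknowns could be other polar genera. Sizes established off Alaska may not all transfer, so I need sequences for our common peaks.

My response variable will be P. granii signal, expected at 180 bp, divided by summed verified Pseudo-nitzschia signal. Stations without verified peaks have no defined share and drop out.

Then I'll refit with unknowns in the denominator and sequence any that change the conclusion. I'll also plot both excluded fractions against temperature. The group should hear that this slope describes amplified ITS1, with no validation against cell counts.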